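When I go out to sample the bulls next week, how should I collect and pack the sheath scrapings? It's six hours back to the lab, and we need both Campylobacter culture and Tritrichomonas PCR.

Take two samples per bull and put the Campylobacter one straight into transport enrichment medium, such as Lander's, because six hours in saline risks losing it. Order media now, confirm the lab's preferred PCR tube, and arrange one to two weeks of sexual rest if you still can.

- Restrain the bull in a crush, clip the preputial hair and wipe the opening dry without disinfectant. Use new gloves and equipment for each animal.
- Pass a sterile scraper, or a sheathed AI pipette with a 20 mL syringe, to the fornix. Make 20 to 30 firm strokes, with suction if using the pipette. Cloudy, slightly pink material is good, but resample if there is urine or faeces.
- For culture, rinse into about 4 mL of sterile PBS, let debris settle and inoculate about 1 mL into the medium. Keep it at roughly 18 to 25°C.
- For PCR, rinse into about 2 mL of PBS and chill. If the lab prefers an InPouch or culture tube, keep that at room temperature instead.
- Pack labelled, leakproof tubes upright in sealed bags with absorbent, in separate insulated ambient and chilled boxes, away from sunlight.

Take spares and warn the lab of your arrival time so that incubation starts that day. One negative doesn't clear a suspect bull, so plan three samplings at least a week apart.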